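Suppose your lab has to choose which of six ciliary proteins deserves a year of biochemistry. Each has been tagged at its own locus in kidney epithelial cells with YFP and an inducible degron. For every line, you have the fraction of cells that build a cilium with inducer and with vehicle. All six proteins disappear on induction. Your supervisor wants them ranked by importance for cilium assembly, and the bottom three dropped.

Each of those differences arises from two successive losses. Tagging removes some function, and the inducer removes what remains. You have measured only the second. If YFP already leaves a protein too weak to support assembly, depletion adds little, and your most important candidate may rank last. That line could still respond in a less demanding assay.

So before ranking, measure ciliation in the untagged parent alongside every line, with and without inducer, in at least three biological replicates. Write P for untreated parent, V for tagged vehicle and I for tagged induced. Rank by 1 − I/V only where the tagging cost, 1 − V/P, is near zero and the inducer leaves the parent alone. Those fluorescent lines can stay.

Where V is low and I resembles it, rebuild with a minimal degron and HA, and make that your default from now on. Select with a separate drug marker, genotype clones, and follow depletion by immunoblot. Blaming size rests on thin evidence, so test the replacements against the parent too. Then choose your three.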